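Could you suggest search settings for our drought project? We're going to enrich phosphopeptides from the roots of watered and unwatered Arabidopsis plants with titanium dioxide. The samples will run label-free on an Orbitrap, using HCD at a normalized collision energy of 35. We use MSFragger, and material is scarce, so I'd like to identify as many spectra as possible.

At that energy, much of the phosphate falls off during fragmentation. In comparable human data, searching it only as labile mass offsets gives about 15% more matches than also keeping it as a variable modification. Your roots may benefit too, so test a few runs. Remove variable phosphate, enable labile mode, and set offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. Localize sites afterwards, and compare with searches allowing one, two or three of the three phosphates as variable modifications. If offsets alone lead without losing confident sites, use them. Otherwise, take the best alternative.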